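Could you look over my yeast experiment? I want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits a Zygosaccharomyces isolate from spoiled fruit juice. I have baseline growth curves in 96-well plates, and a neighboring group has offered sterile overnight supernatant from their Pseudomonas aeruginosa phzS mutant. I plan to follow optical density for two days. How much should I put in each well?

I would change the source first, because blocking phzS in Pseudomonas may give you essentially no 5MPCA. Use E. coli K-12 expressing phzA-G, phzM and a phzS allele with a late frameshift, at nucleotide 998. Grow it overnight in shaken LB at 30 °C, selecting for the plasmid with an antibiotic your yeast tolerates. Spin, filter and confirm production by LC-MS, as labs report mixed outcomes. Test aerated twofold dilutions beside matched empty-vector filtrate. Freshly added 5 mM dithiothreitol strengthens antibacterial activity, but this preparation is untested on fungi, so establish doses with and without it.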